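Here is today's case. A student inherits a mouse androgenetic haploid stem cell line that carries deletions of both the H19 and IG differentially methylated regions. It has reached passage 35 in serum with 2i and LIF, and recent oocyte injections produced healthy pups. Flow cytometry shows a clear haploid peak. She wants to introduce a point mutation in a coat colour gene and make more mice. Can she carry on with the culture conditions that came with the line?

Yes, she can, and I want you to see why.

Think about when the medium does become a problem. An ordinary androgenetic line stands in for sperm only if it keeps paternal methylation at those two regions, the DMRs. Conventional 2i strips that methylation. Replacing the MEK inhibitor with a Src inhibitor, which gives us a2i, helps at first, but the marks still fade if serum stays. To derive such a line, you would keep a2i and LIF throughout, use serum for the outgrowth and one or two passages, and then change to serum-free N2B27.

Now look at her genotype. Both regions are deleted. The deletions largely mimic the silencing that paternal methylation would provide, and no medium can remove methyl groups from DNA that is no longer there. She has no reason to derive a new line or adapt this one to a different medium.

So she proceeds in the usual way. First, she confirms both deletions by PCR, as she would check the identity of any inherited stock, and freezes backup vials. Second, she expands the cells in their present medium and sorts regularly for haploids, since these cultures drift toward diploidy. Third, she introduces the mutation, picks single clones and sequences the target. Fourth, she checks that the correctly edited clones are still haploid and have a normal set of chromosomes. Finally, she injects cells from two or three good clones into mature oocytes, activates them, transfers the two-cell embryos and genotypes the pups.

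She can skip bisulfite sequencing of the two deleted regions, because there is nothing to read. She should remember that the deletions will segregate in her colony, and breed them away from the coat colour allele. If one clone gives few pups, she should look first at its chromosomes and at the injection technique.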